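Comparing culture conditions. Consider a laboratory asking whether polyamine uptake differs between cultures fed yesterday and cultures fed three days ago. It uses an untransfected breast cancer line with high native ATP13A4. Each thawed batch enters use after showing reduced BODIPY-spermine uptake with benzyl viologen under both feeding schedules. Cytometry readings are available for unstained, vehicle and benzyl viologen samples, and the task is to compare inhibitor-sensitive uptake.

Subtract the unstained background, then subtract treated from vehicle fluorescence for each feeding schedule. Compare these differences across independent cultures. The choice of blocker needs reconsidering when benzyl viologen is carried into another cell line, especially an ATP13A4 overexpresser, where it may leave uptake untouched. Here the uptake is native, and the batch check has already established that these cells respond under both conditions. The ordinary subtraction therefore answers the question. Report the result as benzyl viologen-sensitive uptake, since a drug response alone does not identify the protein responsible.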